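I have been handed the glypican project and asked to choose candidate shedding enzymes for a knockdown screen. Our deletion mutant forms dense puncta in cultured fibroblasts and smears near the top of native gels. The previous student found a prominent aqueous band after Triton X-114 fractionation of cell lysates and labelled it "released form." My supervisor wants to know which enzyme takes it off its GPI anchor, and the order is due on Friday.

I must denature the whole lysate before separating any phases. The puncta and smear suggest aggregates, which could keep anchored glypican aqueous, leaving no shedding enzyme to find. Unfolding just the detergent fraction would miss the very band I care about.

I'll make 2% Triton X-114 for lysis and 0.1% for washing, both in PBS at pH 7.4. A 35-mm well gets 400 µL lysis buffer for 30 minutes on ice, followed by 2 minutes at 16,000 × g and 4°C. After reserving a native comparison, I'll mix two 120 µL portions each with 120 µL of 6 M guanidine hydrochloride and leave them at room temperature for 45 minutes.

Each then receives 150 µL lysis buffer and 1,000 µL wash. It is tempting to add PIPLC here to cleave the anchor, but 0.5 M guanidine could give me a false negative. I'll first incubate for 10 minutes at 37°C, spin unchilled for 10 minutes at 21,000 × g, and carefully draw off the entire upper layer. Chilling the roughly 50 µL left with 550 µL wash until clear gets me to around 0.04 M.

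One tube gets 8 U PIPLC and the other none. After 2.5 hours at room temperature, I'll repeat the separation, add 30 µg BSA to every phase, precipitate with methanol/chloroform, boil in SDS sample buffer, and load matching proportions.

I'll trust depletion of the detergent band most, because PVDF retains delipidated protein poorly. Slightly slower migration would also support cleavage. If an endogenous anchored protein stays put, I need another wash or fresh enzyme.

Lipid burial is only an inference, and these conditions may need adjusting for glypican, so I won't quote an anchored percentage. If the "released form" enters detergent after unfolding and responds to PIPLC, I'll advise postponing the screen. If it stays aqueous, shedding remains one possibility.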